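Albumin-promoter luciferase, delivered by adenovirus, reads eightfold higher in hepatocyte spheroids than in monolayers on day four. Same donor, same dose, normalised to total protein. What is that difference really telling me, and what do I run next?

So far it tells you that spheroids give more light per unit protein. Some of that is probably real albumin promoter activity, since monolayer hepatocytes dedifferentiate over four days while spheroids hold their phenotype better. I wouldn't quote eightfold as the promoter effect yet, because three other things feed into it.

- The same dose may not give the same vector copies per cell. Infection during aggregation can be more efficient than on a monolayer, whereas preformed spheroids mainly take up virus at the rim, which could understate your effect.
- Total protein includes collagen coating, residual serum and dead cells, which can inflate the monolayer denominator. Genomic DNA is a useful cross-check.
- Spheroids may express or retain any reporter differently, so you need a constitutive control.

I'd first run qPCR for luciferase DNA against a single-copy host gene, and RT-qPCR for endogenous albumin, using leftover material if you have it. Similar vector copies with a matching rise in albumin mRNA would support a real transcriptional difference. If correcting for copies removes the gap, it was delivery or vector retention. If both are flat, suspect the reporter or the normalisation.

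For the next prep, infect one pool in suspension for one to two hours at about 5 to 10 infectious units per cell, wash, and then split it between formats. Include a constitutive Renilla adenovirus at about a tenth of the dose, preferably driven by EF1α or PGK, since CMV is sensitive to cell state. Read at least triplicate wells on days one, two, four and seven, which shows whether spheroids gain activity or monolayers lose it. Check under the microscope that the spheroids actually lyse, as they often need a freeze-thaw and vigorous pipetting.

Save the 24-hour medium for an albumin ELISA, and add HNF4A and CYP3A4 to the qPCR if you want to claim better differentiation generally. If those agree across three donors, you have a solid result.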